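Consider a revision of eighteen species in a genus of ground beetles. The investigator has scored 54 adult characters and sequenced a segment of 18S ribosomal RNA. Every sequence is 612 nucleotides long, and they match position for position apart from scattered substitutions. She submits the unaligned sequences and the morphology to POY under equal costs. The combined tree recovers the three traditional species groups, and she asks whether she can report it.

A hasty verdict would wrongly dismiss this tree as the product of an alignment bent toward morphology. That danger arises when ribosomal sequences vary in length, because direct optimization can then move gaps to suit the morphological tree and conceal molecular conflict. These sequences have one length and differ only by scattered substitutions, so there are no competing gap placements to exploit. Fixing positions by secondary structure would reproduce the same columns. The investigator should keep her analysis and report the combined tree with its Bremer support, as usual.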